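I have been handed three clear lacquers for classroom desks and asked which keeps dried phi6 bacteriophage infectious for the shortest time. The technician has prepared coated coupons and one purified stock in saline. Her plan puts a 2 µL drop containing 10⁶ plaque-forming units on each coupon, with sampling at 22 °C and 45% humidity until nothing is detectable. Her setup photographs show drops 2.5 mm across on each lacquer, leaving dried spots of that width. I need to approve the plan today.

Are these equivalent inocula? Dried virus stays detectable longer when more infectious units occupy each square millimeter actually wetted. If drops beaded on one lacquer and spread on another, geometry alone could produce a ranking, and I would need to match their densities.

Here, though, every footprint is 2.5 mm across, or about 5 mm². Each lacquer therefore starts at roughly 2 × 10⁵ units/mm², and identical drops make a fair comparison. I will approve her plan as written and compare when the decay curves cross a common detection limit, with confidence intervals.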